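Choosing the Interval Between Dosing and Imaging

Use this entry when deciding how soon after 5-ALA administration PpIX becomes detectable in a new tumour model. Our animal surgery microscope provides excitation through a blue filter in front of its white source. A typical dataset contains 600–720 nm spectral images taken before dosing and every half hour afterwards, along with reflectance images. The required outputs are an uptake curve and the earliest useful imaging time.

1. Fit all time points with nonnegative PpIX and photoproduct spectra plus b₀ + b₁(λ − 660)/60. Never restrict the sign of b₁, and leave b₀ free. Source light leaking through the filter can overpower falling autofluorescence and tilt the background upward. A descending baseline would probably suppress early signals and make onset look late.

2. Examine pre-dose residuals, including glare, and extend the baseline only if they are systematic. Add known PpIX signals to these spectra and refit, because the expected bias needs measuring on our instrument.

3. Derive each pixel's 99.99% confidence half-width for PpIX from s²(AᵀA)⁻¹, using residual variance s² and design matrix A. Record when tumour amplitudes first exceed this bound consistently. A fixed cutoff ignores changes in sensitivity caused by bleeding.

4. Plot uptake after dividing by Rx·Rm^p, the calibrated reflectances being taken at 465–485 and 625–645 nm, so that absorption changes do not mimic kinetics. Calibrate p, correction limits and scale on phantoms, and distrust values below about 1% blood.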